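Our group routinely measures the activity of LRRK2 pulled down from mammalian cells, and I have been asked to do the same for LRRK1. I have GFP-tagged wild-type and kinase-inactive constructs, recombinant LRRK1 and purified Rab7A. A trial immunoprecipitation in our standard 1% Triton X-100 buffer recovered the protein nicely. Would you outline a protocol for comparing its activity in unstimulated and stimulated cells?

The most important change from your LRRK2 routine is to replace Triton with 0.3% CHAPS. Your trial shows recovery only, and LRRK1 captured from Triton has low activity even when its band looks excellent. CHAPS gives a similar yield with activity nearer that of recombinant protein. Digitonin at 1% also works but is more expensive.

1. Combine 50 mM HEPES pH 7.4, 0.3% (w/v) CHAPS, 150 mM NaCl, 270 mM sucrose, 50 mM NaF, 10 mM β-glycerophosphate and 5 mM sodium pyrophosphate. Immediately before harvesting, add 1 mM sodium orthovanadate, 1 µg/mL microcystin-LR and EDTA-free protease inhibitors.
2. Withdraw serum overnight, then treat your cells with vehicle or 160 nM PMA for 30 minutes.
3. Extract on ice, starting with 0.5 mL per 10 cm dish for 10–20 minutes. Clear at 11,000–21,000 × g for 10 minutes at 4 °C.
4. Rotate 1 mg of lysate with 10 µL of GFP nanobody beads for two hours in the cold room.
5. Give the beads two washes in HEPES buffer with 500 mM NaCl, one with 150 mM NaCl, and one in kinase buffer. Check that none of these contains Triton.
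6. Add 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate, and incubate at 30 °C for 30 minutes.
7. Blot for Rab7A phospho-Ser72, total Rab7A and LRRK1. Report (phospho-Rab7A / total Rab7A) / LRRK1 signal. Your inactive construct sets the background, and you should expect roughly sevenfold stimulation.

Support for the detergent effect is still slim, so make your first run a comparison of matched dishes in each detergent against your recombinant enzyme.

Keep your Triton buffer for blotting phospho-Rab7A directly in lysates. CHAPS and digitonin release only around half as much total and phosphorylated Rab7A, which also means you cannot compare raw bands between buffers.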